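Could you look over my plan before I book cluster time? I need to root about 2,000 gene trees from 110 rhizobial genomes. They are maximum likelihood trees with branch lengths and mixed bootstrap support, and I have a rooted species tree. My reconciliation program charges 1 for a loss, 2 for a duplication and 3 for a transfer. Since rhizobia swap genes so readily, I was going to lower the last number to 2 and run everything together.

Raise the transfer cost to 5, leaving loss at 1 and duplication at 2. Cheaper transfers tend to worsen root placement even where swapping is frequent. Then restrict which families you root this way, because tree error misleads even tuned reconciliation and heavy transfer forces its roots tipward.

1. Give every tree a minimal ancestor deviation (MAD) root. This minimizes the root mean square of 2d(a,i)/d(i,j) − 1 across leaf pairs, with a the ancestor of leaves i and j, and d the path length.
2. Reconcile with those roots fixed and count transfers.
3. Let parsimony reroot only families with up to about five transfers per hundred leaves. Ten would be reasonable for almost perfect trees, but your support is mixed. The cutoff is approximate.
4. Keep MAD elsewhere, even if its reconciliation score is slightly worse, and flag families with very uneven evolutionary rates.
5. As an indirect check, compare smaller-to-larger root clade size ratios in widespread families with the species tree's ratio. They should be similar if few transfers cross the deepest split.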